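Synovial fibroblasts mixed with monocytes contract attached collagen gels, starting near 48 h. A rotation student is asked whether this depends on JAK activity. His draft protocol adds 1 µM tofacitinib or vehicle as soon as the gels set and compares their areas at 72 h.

**Would unchanged contraction exclude JAK?** No. Tofacitinib can fail when added immediately yet largely stop contraction when added at 24 h.

**What should he change?** He should keep additional gels drug-free until 24 h, then pipette tofacitinib into their existing medium before shrinkage starts. His main comparison is their percentage area loss against donor-matched vehicle gels. That hour rests on limited evidence, so others deserve testing.

**Could daily dosing from casting replace this?** He cannot assume so. Early exposure might itself alter the cells, which replenishing the drug would not undo.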